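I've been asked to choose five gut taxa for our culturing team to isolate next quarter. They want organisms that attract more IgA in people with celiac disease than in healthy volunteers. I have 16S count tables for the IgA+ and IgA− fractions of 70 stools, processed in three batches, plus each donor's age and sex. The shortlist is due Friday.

Months of culturing will rest on this ranking, so what besides coating could push a taxon to the top? One candidate is a donor's two fractions being sequenced to different depths. Rarefying equalizes totals, yet the original gap can still affect the scores. Perhaps denoising removes rare variants from the shallower library, though that explanation is unproven.

My first job is therefore to save rel_depth = log2(IgA+ reads / IgA− reads) from the raw totals and plot it by diagnosis and batch. If patients and volunteers hardly overlap, I'll request resequencing before naming anything.

Otherwise I'll rarefy, remove sparse taxa, and calculate −(log pos − log neg) / (log pos + log neg) from relative abundances plus a pseudocount. After testing rel_depth and batch by PERMANOVA, I'll fit index ~ diagnosis + rel_depth + batch + age + sex per taxon, with false discovery control.

To make my list, a taxon must survive adjustment, bootstrapping and exclusion of zeros, and point the same way across batches. If only three qualify, the team gets three.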